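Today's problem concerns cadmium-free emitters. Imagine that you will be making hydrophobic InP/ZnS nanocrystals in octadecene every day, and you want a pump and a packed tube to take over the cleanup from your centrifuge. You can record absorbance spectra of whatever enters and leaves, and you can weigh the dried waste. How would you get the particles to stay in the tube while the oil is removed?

You may want to crash them out with ethanol, but making a solid doesn't guarantee that it sticks. With CdSe/ZnS dots, ethanol gives agglomerates that, to the eye, don't adhere to flat slides. Whether a packed bed would hold them is an open question.

What does work for those dots is loading onto silanized nonporous glass beads with methanol, which leaves the oil as its own phase. You wash with methanol, then with ethanol, which extracts more oil and ligand per volume, and you elute with hexane.

That is established for one CdSe/ZnS formulation containing oleylamine, so your indium phosphide needs its own check. Mix a little crude with beads and methanol, and look for coated beads instead of free droplets or flocs. Then let a small column decide. For feed, waste and product, multiply first-exciton absorbance by dilution factor and volume to see where the particles went. If the bed holds them, adopt methanol loading. If it doesn't, try another solvent or coating, or stay with the centrifuge.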